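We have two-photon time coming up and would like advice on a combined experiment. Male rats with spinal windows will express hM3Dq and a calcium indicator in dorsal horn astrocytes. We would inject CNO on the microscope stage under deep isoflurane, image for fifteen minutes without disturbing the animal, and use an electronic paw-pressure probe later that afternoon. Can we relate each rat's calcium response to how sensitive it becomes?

Your imaging session could erase the behavior you want to correlate. Male rats given CNO while lying untouched under deep isoflurane show no mechanical hypersensitivity after waking, although awake dosing produces it. Flat thresholds would therefore not show that astrocyte activity is irrelevant.

Pilot DREADD and control-vector rats, dosed either awake or under your exact imaging conditions, and compare threshold changes from baseline at about 1.5 and 4.5 hours. Unless the effect survives imaging, collect behavior first, giving 3 mg/kg intraperitoneally to freely moving rats, and image them in a separate, later session.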